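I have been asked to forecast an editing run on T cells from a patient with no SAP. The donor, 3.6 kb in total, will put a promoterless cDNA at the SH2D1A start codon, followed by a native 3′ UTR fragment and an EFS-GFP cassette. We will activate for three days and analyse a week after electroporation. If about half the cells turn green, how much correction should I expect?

Packaging is the usual worry, but 3.6 kb sits comfortably below the AAV limit of about 4.7 kb.

What bothers me is counting one thing and reporting another that demands more of the cell. An easy requirement can be met while a harder one fails, which inflates the count. Drug-arrested Leishmania parasites can keep out a death stain and stay fluorescent, yet mostly fail to regrow.

My green cells need only contain the donor. Corrected cells must also express the cDNA from the native promoter, so "half" could be badly optimistic.

In fact I should allow for almost none. At this locus a downstream reporter with its own promoter can leave SAP absent, whether a UTR fragment or a polyA precedes it, possibly through promoter interference. That rests on little material, so I will pilot it, staining for SAP beside healthy, unedited and donor-only controls. I will also request cDNA-P2A-GFP, without the cDNA's stop codon or any internal promoter, since that version expresses SAP normally and turns the same proportion of cells green.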